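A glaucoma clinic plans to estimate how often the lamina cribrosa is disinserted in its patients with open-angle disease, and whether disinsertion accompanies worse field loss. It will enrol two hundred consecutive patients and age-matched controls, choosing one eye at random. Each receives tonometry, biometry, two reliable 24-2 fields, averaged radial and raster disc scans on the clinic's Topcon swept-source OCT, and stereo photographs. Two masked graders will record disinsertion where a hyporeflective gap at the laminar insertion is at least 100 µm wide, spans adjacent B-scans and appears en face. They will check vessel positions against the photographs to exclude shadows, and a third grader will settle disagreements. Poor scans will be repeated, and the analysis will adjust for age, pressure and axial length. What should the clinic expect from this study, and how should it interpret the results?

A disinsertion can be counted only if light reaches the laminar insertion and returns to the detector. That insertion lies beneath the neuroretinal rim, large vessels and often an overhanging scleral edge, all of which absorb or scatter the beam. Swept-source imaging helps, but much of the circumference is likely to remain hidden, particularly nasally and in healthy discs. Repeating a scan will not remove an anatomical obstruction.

Graders should therefore mark hidden sectors as unassessable and compare eyes only where the insertion is visible. Even there, it is worth asking whether all the confirming views could share one error, since they come from one instrument. Reasoning raises that doubt, but the particular fault had to be discovered by imaging real eyes. Scleral birefringence changes the polarization of returning light, and conventional detection can then render intact tissue beside the sclera as a gap. This can pass the adjacent-scan, en face and vessel checks despite averaging.

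The clinic can expect gaps in some patients, perhaps more with worse fields. Limited evidence suggests that most will be real, but the false fraction is too uncertain to subtract. It should proceed and verify flagged eyes on a scanner with two polarization channels, a feature that swept-source operation does not guarantee. Gaps that fill in when the same slice is reconstructed independently of polarization are artifacts. Until checked, each remains a suspected disinsertion, and any field association remains tentative.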